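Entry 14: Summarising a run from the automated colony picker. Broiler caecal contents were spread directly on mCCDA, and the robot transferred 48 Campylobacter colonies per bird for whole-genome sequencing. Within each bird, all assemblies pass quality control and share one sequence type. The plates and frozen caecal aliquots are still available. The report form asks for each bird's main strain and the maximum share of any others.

Entering "one dominant strain, others below 6%" could be wrong on both counts. That limit, 1 − 0.05^(1/48), covers only pickable colonies. Even without enrichment, picking often misses an equally abundant type growing on the same plate, and every pick can belong to a type forming only about a fifth of the sample's reads. A robot also selects discrete colonies, so extra picks or fuller genomes will not help.

**Remedy**

1. Harvest everything on the plate, including confluent growth.
2. Extract DNA from this sweep and, with bead beating, from the frozen aliquot. Dilute tenfold initially to relieve inhibition.
3. Amplify the porA short variable region in triplicate with a high-fidelity polymerase, include blanks, and sequence deeply.
4. Call exact variants, discarding chimeras, sequences with stop codons and variants totalling ten reads or fewer. Equalise depth once rarefaction curves plateau.
5. Take approximate abundance from the caecal reads and culturability from the sweep. One porA type may contain several strains.

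Until then, enter: "One type detected among 48 colonies; other types, even abundant ones, cannot be excluded."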